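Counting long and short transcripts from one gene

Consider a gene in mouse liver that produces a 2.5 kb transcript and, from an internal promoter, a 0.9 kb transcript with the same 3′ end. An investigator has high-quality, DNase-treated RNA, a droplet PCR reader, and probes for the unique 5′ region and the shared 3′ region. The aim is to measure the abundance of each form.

Each transcript must become one continuous cDNA. Random hexamers split long transcripts into pieces that score as short ones. Instead, reverse transcribe about 500 ng in a tube with SuperScript IV and one gene-specific primer just downstream of the 3′ amplicon. Partition the cDNA with under 20% of droplets positive, limiting chance sharing. Double positives then indicate long forms, and 3′-only droplets indicate short forms.

Both in-tube and in-droplet reverse transcription can mimic fragmentation, and results vary unexplainedly among laboratories. First run a synthetic long transcript and compare its Poisson-corrected intact fraction with electrophoresis.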